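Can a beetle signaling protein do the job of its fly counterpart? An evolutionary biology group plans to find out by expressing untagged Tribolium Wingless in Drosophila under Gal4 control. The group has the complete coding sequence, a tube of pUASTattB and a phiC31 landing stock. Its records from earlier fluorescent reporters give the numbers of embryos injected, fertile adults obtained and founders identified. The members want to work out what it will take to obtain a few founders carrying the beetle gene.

A founder must survive, breed and transmit, so expected founders = N × s × t, for N embryos, fertile surviving fraction s and transmitting fraction t.

Untagged fly Wnts in pUASTattB can push s to zero without Gal4, probably through hsp70 leak. Raising N then achieves nothing, and cooling or diluting DNA may not restore s. Flanking the cassette with gypsy insulators can, so start with that backbone.

Results for fly Wg differ among labs, and applying this to beetle Wingless is an extrapolation. Measure s beside a harmless construct before increasing N.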